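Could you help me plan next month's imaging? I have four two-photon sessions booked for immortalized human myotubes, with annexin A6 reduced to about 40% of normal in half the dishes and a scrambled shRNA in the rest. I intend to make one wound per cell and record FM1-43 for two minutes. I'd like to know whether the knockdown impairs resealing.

Relocate every wounded cell on a gridded dish after one hour, counting missing cells as outcomes. Expect most knockdowns, but few scrambled controls, to be gone. About half the knockdown traces will be unclassifiable, so dye failures alone risk understating the effect. Not every lab sees this, so check during your first session.

Detachment doesn't establish failed resealing, so also map unwounded neighbors and stain for viability. If traces are ambiguous, neighbors stay and attached cells are alive, report loss and viability alongside repaired, unrepaired and undetermined counts.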